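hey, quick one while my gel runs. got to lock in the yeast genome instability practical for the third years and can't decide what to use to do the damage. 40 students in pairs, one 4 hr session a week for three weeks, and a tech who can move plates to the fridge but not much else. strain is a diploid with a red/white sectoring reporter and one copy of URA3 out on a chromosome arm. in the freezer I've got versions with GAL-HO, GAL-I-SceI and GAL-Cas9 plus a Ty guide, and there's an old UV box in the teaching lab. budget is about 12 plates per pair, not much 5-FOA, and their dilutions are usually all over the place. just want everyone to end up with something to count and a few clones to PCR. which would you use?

I'd use GAL-I-SceI, provided its cut site is on the reporter arm, between the centromere and your markers. One break there gives frequent events with little killing, so even bad dilutions leave something to count.

1. In week one, hand out raffinose cultures you've already counted. Students give half 2% galactose for about two hours, then plate induced and uninduced cells on low-adenine glucose medium, aiming for 100, 300 and 1,000 cells (six plates). The tech refrigerates them after three days at 30 °C, which also deepens the red.
2. In week two, they score sectors and streak out a few sectored and control colonies (two plates), patching onto uracil dropout too (one plate), so you need no 5-FOA.
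3. In week three, they score URA3 loss and run colony PCR and a gel.

That leaves three spare plates per pair. Do one trial run to set the induction time, and keep those plates for anyone whose own fail.

If the site isn't on that arm, use Cas9 with the Ty guide. It gives more varied rearrangements, and most cells should survive the same two-hour pulse. Don't plate it on galactose, since days of cutting kill nearly everything and probably add few events per survivor. HO cuts at MAT, so it only helps if your markers lie beyond that or an added site. I'd skip UV, since the dose is uncertain and sectors will be scarce.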